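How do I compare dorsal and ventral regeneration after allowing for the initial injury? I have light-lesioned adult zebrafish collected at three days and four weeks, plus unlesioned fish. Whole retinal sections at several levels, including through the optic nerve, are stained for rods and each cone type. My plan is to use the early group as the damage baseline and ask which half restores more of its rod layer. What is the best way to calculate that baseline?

Build the baseline from lesion lengths on either side of the point halfway along the retina, with a separate baseline for every photoreceptor type. Although the nerve looks like a natural boundary, it exits ventrally in zebrafish. The central band of rod damage can be mostly ventral and still be scored as dorsal by that boundary. You would then credit ventral repair to the dorsal half, however carefully you normalized.

Start by tracing each section's entire arc from the ventral margin. With total length L, the boundary is L/2.

Next, find where each subtype's lesion begins (a) and ends (b) along the trace. UV cone loss stops abruptly, but rods need a consistent rule, for example rhodopsin reduced by half or more against the corresponding position in unlesioned fish.

Then calculate these values:

Ventral % = 100 × max(0, min(b, L/2) − a) / (L/2)

Dorsal % = 100 × max(0, b − max(a, L/2)) / (L/2)

Do this at equivalent anterior, central and posterior levels, pairing the halves of each animal. Process the four-week eyes identically, and compare each half's remaining lesion with its early group average. A half with almost no starting lesion cannot give a reliable recovery percentage. Also count cells at defined distances from the midpoint, because a lesion can shrink below your threshold while rods are still missing.

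Finally, draw the borders, nerve and midpoint on a common axis. Report the damaged stretch between the two landmarks, which nerve-based papers would call dorsal. Rerun the calculation with the midpoint displaced by your tracing error to see how stable the baseline is.

Use your own early group throughout, since pigmentation, lamp and exposure time may change the pattern.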